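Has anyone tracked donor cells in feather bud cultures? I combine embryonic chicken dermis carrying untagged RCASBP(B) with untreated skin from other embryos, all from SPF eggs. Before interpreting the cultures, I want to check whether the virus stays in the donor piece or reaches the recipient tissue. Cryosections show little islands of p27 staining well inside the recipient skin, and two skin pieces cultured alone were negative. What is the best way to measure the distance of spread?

Measure it using the subgroup B envelope, because those islands may have been there before the tissues met. Nearly all chickens carry endogenous proviruses, and some make Gag without releasing virus. SPF certification does not exclude them. Expression differs among embryos of one flock and can form tiny clone-like patches, so two negative pieces cannot clear your other recipients. The evidence comes from limited work on White Leghorn heads, and the frequency in skin is unknown.

Adding p19 will not help, since it accompanies p27. Genomic PCR for p27 will be positive in nearly everything. Envelope works because your vector is subgroup B and these loci are subgroup E.

1. Collect control tissue. Stain about every fifth section of untreated skin from several embryos for Gag, and keep the neighbors of any positive sections. If a third of embryos were positive, eight would give you about a 96% chance of including one.
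2. Obtain chicken antiserum specific for subgroup B gp85. Titrate it on known infected and untreated paraformaldehyde-fixed cryosections, incubating overnight at 4°C and detecting with fluorescent anti-chicken IgY. Do not assume that a dilution quoted for anti-A applies.
3. Run a secondary-only control, because the tissue may contain its own IgY.
4. Confirm that infected dermis stains and that untreated Gag-positive tissue does not. The latter is your best specificity test.
5. If no antiserum passes, use in situ hybridization against the subgroup-specific regions of gp85, with the same tissue controls.
6. Measure from the donor boundary to the envelope-positive cells. Leave out islands that show only Gag.

Envelope signal alone cannot separate migrating donor cells from newly infected recipient cells, so that distinction needs an independent donor label. If your insert's expression matters, test it separately too.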